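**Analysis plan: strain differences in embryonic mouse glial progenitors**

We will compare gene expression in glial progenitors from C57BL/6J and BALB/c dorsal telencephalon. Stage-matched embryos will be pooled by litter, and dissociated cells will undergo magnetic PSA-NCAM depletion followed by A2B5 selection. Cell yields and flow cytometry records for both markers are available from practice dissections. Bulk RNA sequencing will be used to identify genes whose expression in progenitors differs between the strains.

Each isolate will first be stained for βIII-tubulin, and progenitor yield estimated as total cells × negative fraction. In corresponding E15 rat tissue, over three quarters of selected cells are neurons, which additional columns retain. Unequal contamination could therefore masquerade as a strain difference. The evidence is limited and comes from rats, so we will pilot the procedure in both strains.

If all isolates lack neurons, we will lyse them fresh. Otherwise, every sample will spend seven days at 37°C on fibronectin/laminin in serum-free DMEM/F12 containing N2 and 10 ng/mL bFGF, with two passages and removal of floating cells. Neurons attach and survive poorly under these conditions. PDGF-AA will not replace bFGF, because neurons would persist.

Lysis will require zero βIII-tubulin+ cells among 300 in a sister culture. Any extra passage will apply to all samples. Parallel cultures must express A2B5, nestin and Sox2 and generate oligodendrocytes and astrocytes, but no neurons.

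Counts will be modelled by strain, with litters as replicates. Conclusions will apply to culture-expanded progenitors only.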